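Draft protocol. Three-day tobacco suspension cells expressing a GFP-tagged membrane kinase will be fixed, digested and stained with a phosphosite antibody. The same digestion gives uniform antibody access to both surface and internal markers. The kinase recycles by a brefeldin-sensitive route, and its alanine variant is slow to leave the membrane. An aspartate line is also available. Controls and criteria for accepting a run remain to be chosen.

Comments. The wall might seem the main obstacle, but your markers show that antibodies get through.

Consider instead that the target is a reversible mark on a circulating protein. A mark associated with departure can be rare in the reservoir and too short-lived downstream to see. Given the alanine phenotype, your phosphorylated kinase may be such a pool, and requiring membrane signal could cost you valid runs. It may need trapping to appear, while a mimic that cannot be dephosphorylated may stain without help. Test both possibilities.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins. If recognition is largely confined to wild type and aspartate, try the mimic as a positive.
2. Stain wild type with and without brefeldin A, starting at 10 µM for 30 minutes.
3. Treat alanine cells and a knockout lacking epitope-sharing relatives identically.
4. Score membrane and interior separately. If independent runs show a GFP-associated internal gain only in wild type, require that gain, and allow blank untreated membranes.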